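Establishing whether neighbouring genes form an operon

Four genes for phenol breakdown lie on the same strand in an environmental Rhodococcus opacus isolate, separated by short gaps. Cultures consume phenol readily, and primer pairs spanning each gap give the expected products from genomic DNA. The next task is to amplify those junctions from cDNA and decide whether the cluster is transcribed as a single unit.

A junction can be amplified only from a transcript that is unbroken between the primers. Fragmented RNA can therefore make one operon look like several, while contaminating DNA can make separate genes appear linked.

The most consequential choice is the means of lysis. Milling this tough organism with steel beads usually sacrifices integrity, and freezing and thawing is ineffective. Concentrated lysozyme, by contrast, rarely fails. Incubate a liquid-free pellet of roughly 10 mg in 100 µL of detergent-free lysozyme (40 mg/mL) for 1 h at 37 °C. Follow with column lysis buffer and silica purification. The pairing matters, since the same digest taken through TRIzol is unlikely to yield intact material.

Support for this approach is limited to one kit and to integrity judged on gels, so inspect each preparation. The 23S band should be distinct and about one and a half times as bright as the 16S. After DNase treatment, amplify each junction with and without reverse transcription. A product found only with reverse transcription supports cotranscription of that pair. Interpret a missing product only if both flanking genes amplify.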